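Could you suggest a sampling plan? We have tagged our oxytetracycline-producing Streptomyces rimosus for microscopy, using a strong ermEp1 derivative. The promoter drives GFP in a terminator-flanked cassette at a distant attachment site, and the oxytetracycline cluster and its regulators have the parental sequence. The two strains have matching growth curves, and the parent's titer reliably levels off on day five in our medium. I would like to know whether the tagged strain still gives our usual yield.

Most people would compare both strains on day five, and that is right here. A shared harvest can mislead when a cluster's own promoters have been replaced, because production may then start later and continue for days longer. Your ermEp1 derivative drives only GFP, so the pathway remains under native control, and growth is unchanged.

Grow three independent cultures of each strain side by side from matched inocula. Harvest on day five, measure oxytetracycline by HPLC against standards, and report the ratio of titers with its confidence interval.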